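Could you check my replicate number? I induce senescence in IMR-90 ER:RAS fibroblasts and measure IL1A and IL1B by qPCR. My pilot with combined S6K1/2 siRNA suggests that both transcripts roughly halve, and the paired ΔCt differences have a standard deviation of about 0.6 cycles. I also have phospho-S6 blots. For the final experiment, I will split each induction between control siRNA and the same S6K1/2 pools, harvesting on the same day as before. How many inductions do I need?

You can size this experiment directly from your pilot. Borrowing a knockdown effect causes trouble when the next experiment uses an S6K inhibitor, because LY2584702 can suppress phospho-S6 while lowering IL1A and IL1B only slightly. You are keeping the same siRNAs, cells and endpoints, so the ordinary calculation applies.

Convert the fractional reduction r into cycles using δ = −log2(1 − r). A halving is one cycle. For 80% power at two-sided α = 0.025 for each gene, you need about 9.5(s/δ)² + 3 pairs, where s is the standard deviation of the paired differences. With s = 0.6, that gives 6.4, so run seven independent inductions. Pilot estimates are imprecise, and ten inductions would cover you if the true reduction were nearer 45% and the noise slightly higher.

Confirm depletion by measuring both kinases directly, and check that the cells remain arrested. Average the technical wells within each sample, run a paired test on ΔCt for each gene, and report the fold changes with confidence intervals.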